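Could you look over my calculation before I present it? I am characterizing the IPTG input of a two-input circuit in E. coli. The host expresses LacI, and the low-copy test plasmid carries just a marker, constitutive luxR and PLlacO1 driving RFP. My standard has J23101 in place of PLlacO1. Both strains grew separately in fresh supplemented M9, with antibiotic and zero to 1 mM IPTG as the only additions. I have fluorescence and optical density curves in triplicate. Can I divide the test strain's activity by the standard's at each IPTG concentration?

Yes, you can. Treating the standard exactly like the sample becomes a problem when it contains both LuxR and its inducer, 3-oxohexanoyl-homoserine lactone (AHL). That pair can repress J23101 and make the test promoter look stronger than it is. Your cells do carry luxR, but you added only antibiotic and IPTG to fresh medium, and neither E. coli nor your plasmid makes AHL. The condition for that repression is absent, so follow the ordinary procedure.

1. Confirm from the maps that the two plasmids share their backbone, reporter, ribosome binding site and promoter–reporter junction. Having luxR in the same place on both is useful, because they then bear the same cost of expressing it.
2. Subtract the medium blank from optical density OD and the background fluorescence from F. A nonfluorescent culture of the same host is the best guide to the latter.
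3. Plot the logarithm of OD against time and select the straight portion for each well. This restricts the comparison to exponential growth.
4. Calculate S = (dF/dt)/OD and average it over that interval. This measures how fast the cells are making reporter, whereas an endpoint reading also includes protein made earlier.
5. At each IPTG concentration, divide S for PLlacO1 by S for J23101 at that concentration. The result is in Relative Promoter Units, and the matched treatment helps account for any general influence of the culture conditions.
6. Plot the mean ratios against IPTG concentration. Include the variation among replicates of both strains in your error bars, since both contribute uncertainty.
7. State on the slide that the reference carried LuxR, received matching IPTG and had no AHL. Give the host, medium and temperature too, so that others can compare their values with yours.

The cultures you have already measured are suitable for this analysis, and you do not need a different reference.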